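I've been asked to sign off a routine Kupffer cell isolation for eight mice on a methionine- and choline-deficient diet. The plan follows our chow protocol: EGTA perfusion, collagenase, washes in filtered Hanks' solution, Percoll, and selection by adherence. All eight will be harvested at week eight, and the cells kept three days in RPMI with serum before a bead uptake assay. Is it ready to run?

The steps are familiar, but their record was earned entirely with healthy donors. Aseptic work keeps a clean specimen clean. If disease weakens the barriers that keep microbes out of an organ, the specimen may be inoculated before I touch it.

I know of this in a related model, the choline-deficient, amino acid-defined, high-fat diet. Stellate preparations from those livers can be regularly contaminated despite technique that works for chow, probably because gut bacteria have reached the tissue. Our diet and cell type differ, so I have grounds only to check. Still, Kupffer cells capture bacteria from portal blood, and I could lose all eight preparations or mistake bacterial stimulation for a dietary change in uptake. That model also yields fragile, droplet-filled cells, apparently stellate, whose green glow could be confused with green beads.

I won't sign until we've piloted one diet mouse with a chow mouse and a buffer-only well. I'll examine bead-free cells for green fluorescence and look for bacteria daily. If only the diet wells grow any, I'll check the liver by 16S qPCR and put penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) into the digest, washes and gradient. Antibiotics would stay in the medium, and controls would get exactly the same.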